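Finding proteins that bind a bacterial signalling nucleotide is the aim of the screen I have been reading about. Real binders can land just under its cutoff, probably because other proteins in the extracts raise the background, and retesting only hits cannot recover them.

My other reading concerned gene function labels. Removing every category marked non-plant, with everything beneath it, erases valid plant functions filed under animal headings. In both, irregular positives are gone before anyone looks.

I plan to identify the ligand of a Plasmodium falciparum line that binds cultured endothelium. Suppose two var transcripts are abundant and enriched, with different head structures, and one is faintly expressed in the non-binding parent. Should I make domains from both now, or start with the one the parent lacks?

Starting with one imposes another hard gate, and gates shut out whichever true cases are least typical. Absence from the parent would be my cutoff, and the shared transcript my overlooked binder. I could end up characterising the wrong protein.

In rosetting lines, an exclusive variant can stain nearly all mature infected cells and still be a passenger, seemingly displayed beside the adhesin. I can only suspect that here. I will therefore test both variants together, measuring domain binding to endothelium and antibody inhibition of adhesion against irrelevant-variant controls. The ligand should pass both tests and be detectable on the infected cell surface.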